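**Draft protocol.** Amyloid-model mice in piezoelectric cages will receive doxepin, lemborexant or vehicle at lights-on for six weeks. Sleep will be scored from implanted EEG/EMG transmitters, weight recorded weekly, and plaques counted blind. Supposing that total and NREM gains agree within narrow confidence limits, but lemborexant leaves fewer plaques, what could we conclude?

**Comments.** Equating treatments on a score is risky when something else can inflate it for one of them. In masked vision, a sorting rule that groups the hardest-to-see items scores higher, probably because invisibility hints at the answer. Piezo scoring can similarly flatter doxepin, probably by accepting quiet wakefulness as sleep, and create a false match.

That requires sleep to be inferred from stillness and breathing. Your totals come from brain and muscle activity, which distinguishes quiet waking from sleep, so the ordinary reading holds.

1. Report the between-drug sleep differences with their confidence intervals.
2. Compare plaque counts as planned.
3. Conclude that duration alone does not explain the difference, leaving sleep depth and direct drug actions open.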